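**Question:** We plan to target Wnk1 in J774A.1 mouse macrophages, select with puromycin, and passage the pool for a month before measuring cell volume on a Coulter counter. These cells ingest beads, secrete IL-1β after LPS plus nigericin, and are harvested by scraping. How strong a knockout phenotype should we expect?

**Best answer:** You are propagating a mixture before measuring it, so whichever members grow best will supply the signal. Compare cloning a bacterial defence operon, where only defective copies may come back, possibly because active ones damage the host.

Your pool could similarly fill with cells retaining WNK1, making its role look small. The nigericin response indicates working NLRP3, which WNK1 normally restrains.

In immortalized mouse macrophages with that inflammasome, stable nulls seem to be eliminated, probably by pyroptosis. Without NLRP3, ASC or caspase-1, about a fifth of clones are null. I can only suspect this in J774A.1, so check. Knock out ASC first, confirm that IL-1β release stops, and target Wnk1 in both backgrounds. Compare frameshift frequencies early and at one month. If they fall only in the parent, measure volume in verified null clones from the ASC-deficient cells.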